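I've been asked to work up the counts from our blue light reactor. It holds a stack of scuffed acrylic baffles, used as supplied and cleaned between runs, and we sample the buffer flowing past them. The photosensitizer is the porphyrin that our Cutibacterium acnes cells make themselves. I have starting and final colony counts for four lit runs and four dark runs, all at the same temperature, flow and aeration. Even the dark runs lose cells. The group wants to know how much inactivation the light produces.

My first thought is to subtract the dark loss on these bare baffles. Before I do, is that loss also present in the treated runs?

I would doubt it if we had put a sensitizer coating on the baffles for treatment. A hydrophobic fluorinated film can stop nearly all the cell loss that rough acrylic causes, and subtracting a bare control would then make the killing look too small. But our sensitizer is inside the bacteria. Every run presents the same acrylic surface, so the dark runs are the right baseline and I need no extra coating controls.

I'll calculate L = log10(initial count / final count) for all eight runs, then take mean L(lit) − mean L(dark). For the standard error, I'll divide each group's variance by four, add the two, and take the square root. I'm making the usual assumption that background loss and light damage act independently.

I'll send the group that difference as the light-dependent reduction, with the dark loss listed beside it.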